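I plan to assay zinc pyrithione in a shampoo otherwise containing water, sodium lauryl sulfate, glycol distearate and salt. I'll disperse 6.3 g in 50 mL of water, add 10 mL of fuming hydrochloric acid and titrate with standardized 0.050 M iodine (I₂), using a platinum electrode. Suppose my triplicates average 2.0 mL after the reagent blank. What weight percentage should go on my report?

Let's work out what the iodine sees. Our acid makes the mixture roughly 2 M in HCl, which releases two pyrithione molecules from each zinc complex. Iodine couples those two into one disulfide, taking two electrons. So one mole of I₂ corresponds to one mole of zinc pyrithione, at 317.7 g/mol.

Could anything else consume titrant? The reagent blank would miss a reducing ingredient in the shampoo, and about 0.2 mL of extra consumption would shift our answer by a tenth. But lauryl sulfate and glycol distearate have saturated chains, the sulfate sulfur is already fully oxidized, and iodine cannot oxidize chloride. Surfactant micelles can take up some iodine, but they do so reversibly, so they may soften the electrode response without using a meaningful amount.

Could some pyrithione escape titration? It starts as suspended particles, and waxy glycol distearate might slow the acid's access. However, we have roughly 120 mmol of acid against 0.1 mmol of complex, with plenty of surfactant to keep everything dispersed. With ordinary stirring, release should be essentially complete, and any lingering pearly cloudiness will not trouble a platinum electrode.

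Could the oxidation run past the disulfide? That would raise the iodine demand, but it is favoured by alkaline conditions or prolonged excess oxidant. We are in strong acid and stop at the first potential break, so the one-to-one ratio should hold.

That leaves the arithmetic. We used 0.0020 L × 0.050 mol/L, or 0.10 mmol of I₂, corresponding to 31.8 mg of zinc pyrithione. Dividing by 6.3 g of shampoo gives 0.504%, so we should report 0.50% zinc pyrithione by weight.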